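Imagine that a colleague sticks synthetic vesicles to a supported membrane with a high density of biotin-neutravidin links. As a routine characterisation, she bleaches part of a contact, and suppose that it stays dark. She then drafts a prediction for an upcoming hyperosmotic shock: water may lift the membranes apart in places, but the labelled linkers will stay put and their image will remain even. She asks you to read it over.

That prediction would get the linker image wrong, and could lead her to mistake real blisters for damage to the coating. She should expect dark holes. Photobleaching reports whether linkers mix in a resting contact. When blisters open, even linkers that appear immobile are pushed into the surrounding adhesion. Crowding makes the holes smaller, more closely spaced and nearer the edge, but they still appear.

To follow this, she should film both lipid and linker during a 100 mM shock, and image an unshocked sample in the same way. For each early frame, she should subtract background, total the linker intensity over the adhered area, and correct for the fading seen in the unshocked sample. That total is what separates relocation from loss, as either can darken a region.

A declining total, or blisters that still contain linker signal, would call for a look at breakage or anchor pull-out. For now, she should rewrite the draft to predict linker-free holes with the total linker fluorescence conserved.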